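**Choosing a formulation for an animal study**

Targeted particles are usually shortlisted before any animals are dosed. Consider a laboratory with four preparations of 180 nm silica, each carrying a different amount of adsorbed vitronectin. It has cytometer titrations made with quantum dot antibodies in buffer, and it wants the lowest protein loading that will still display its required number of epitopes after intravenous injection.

The usual first move is to choose the lowest loading whose buffer plateau meets the requirement. That preparation may fall far short in blood. Half-strength serum can cut labelling to 5–20% and calibrated counts to 5–10%, even without competing free target. Loosely associated proteins probably mask epitopes that remain attached.

Base the choice on these measurements instead.

1. Concentrate the particles until their combined scatter clears a probe-only blank, since individual particles are too faint. Match concentration and settings across preparations.
2. Titrate each preparation in buffer and 50% vitronectin-depleted serum, shaking for an hour at 37 °C. Acquire without washing and compare background-subtracted plateaus.
3. Reorder the steps. Serum, washing and then buffer labelling tests protein retention. Labelling, washing and then serum tests optical interference. Two unchanged signals indicate hindered binding, and an assay for residual vitronectin checks for competition.
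4. Calibrate washed, labelled particles by fluorimetry against same-batch dots, and apply the requirement to the serum counts.

Evidence for the reduction's size is narrow, so measure every candidate. Confirm receptor binding separately before dosing.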